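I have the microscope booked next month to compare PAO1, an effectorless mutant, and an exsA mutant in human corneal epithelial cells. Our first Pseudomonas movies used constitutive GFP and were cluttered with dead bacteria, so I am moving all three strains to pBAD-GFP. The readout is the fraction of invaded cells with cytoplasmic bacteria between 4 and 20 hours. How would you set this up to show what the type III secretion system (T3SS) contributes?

Each movie records bacteria that entered a cell, survived the antibiotic, and made GFP while establishing their location. Labeling therefore happens during the very process you score. With pBAD-GFP, arabinose can lower secretion and make cytoplasmic spread less frequent. Because the exsA mutant remains vacuolar either way, inducing all three tends to shrink the contrast.

Put a T3SS-promoter GFP reporter into PAO1 and the effectorless strain, which still has its secretion apparatus. Reserve pBAD-GFP for the exsA mutant, where the reporter would stay silent.

Infect at a multiplicity of 10, and switch to 200 µg/mL amikacin with propidium iodide at 3 hours. Give the exsA wells 1% L-arabinose at 3.5 to 3.75 hours. Image hourly, exclude dye-positive cells, and compare location without comparing brightness. State that the reporter counts cover T3SS-expressing bacteria, since some vacuolar residents will be invisible.

Before your booking, test PAO1 for spread under both labels and for secretion with and without induction. Support for this effect is limited to a single background and construct, and no correction factor exists.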